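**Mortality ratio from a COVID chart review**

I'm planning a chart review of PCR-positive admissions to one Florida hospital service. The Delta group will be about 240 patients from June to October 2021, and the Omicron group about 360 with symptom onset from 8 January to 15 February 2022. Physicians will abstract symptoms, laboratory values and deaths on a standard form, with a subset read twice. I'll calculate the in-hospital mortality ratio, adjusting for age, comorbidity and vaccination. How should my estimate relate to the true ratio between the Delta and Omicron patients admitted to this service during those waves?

Because dates stand in for sequencing, the first question is which virus each patient was carrying. Someone developing symptoms on 8 January was typically infected only a few days earlier, when Omicron already overwhelmingly dominated in Florida. Using onset also excludes December Delta infections that took a week or two to reach hospital. Delta's greater severity would enrich it somewhat among admissions, but probably only to a few percent of your group. As a rough illustration, if true mortality were 15% for Delta and 5% for Omicron, 3% contamination would move the ratio from 3.0 to about 2.8. Reducing it to 2.0 would take 25% contamination, which is implausible for your window. June to October 2021 was likewise predominantly Delta, with the few earlier variants concentrated in the quiet opening weeks.

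The virus might also be a bystander by the time of the swab, since PCR detects mild infections and residual RNA in people admitted for other reasons. That was commoner with Omicron and would matter greatly for a claim about intrinsic virulence. Your target, however, is the patients admitted to this service, so their case mix is part of the comparison. Just apply the same rule for symptom-free patients in both waves.

Your estimate should be close to the true adjusted ratio for these admitted patients, with at most a slight pull towards one from variant misclassification. Sampling uncertainty will be much larger: at the illustrative death rates, the 95% interval would extend roughly 1.7-fold either way.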